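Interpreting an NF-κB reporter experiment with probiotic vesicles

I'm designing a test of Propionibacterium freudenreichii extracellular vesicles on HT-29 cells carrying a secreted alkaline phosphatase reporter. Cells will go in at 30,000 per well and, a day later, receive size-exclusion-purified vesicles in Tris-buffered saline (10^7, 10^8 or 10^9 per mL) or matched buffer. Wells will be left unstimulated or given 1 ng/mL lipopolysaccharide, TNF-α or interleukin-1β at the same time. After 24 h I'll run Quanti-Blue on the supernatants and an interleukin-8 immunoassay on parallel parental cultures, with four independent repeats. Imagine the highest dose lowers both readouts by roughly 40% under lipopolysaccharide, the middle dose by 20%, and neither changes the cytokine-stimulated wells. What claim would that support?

Let's ask what else we add along with the vesicles. Tris and salt are matched in the controls, and size exclusion removes most lactate and propionate. Could the preparation kill cells? We would need to lose roughly 40% of the secreting capacity, and that should also lower the TNF-α and interleukin-1β wells. They are unchanged, and toxicity confined to such a mild lipopolysaccharide stimulus is implausible. A viability assay would be confirmatory.

Could the vesicles inhibit the phosphatase or soak up interleukin-8? They would have to interfere with two unrelated assays to a similar degree while sparing the cytokine-stimulated samples, so we can set that aside too.

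Now we consider the vesicle surface. It meets lipopolysaccharide in the medium, where lipids and proteins could bind the stimulus or compete for its binding protein and CD14. At only 1 ng/mL, that could plausibly account for the whole reduction. It would still be real inhibition of the response, but we could not say that the vesicles had acted on signalling inside the cell.

We can claim that the vesicle preparation dose-dependently reduces lipopolysaccharide-induced NF-κB activity and interleukin-8 release in HT-29 cells, by about 40% at 10^9 per mL, without affecting the cytokine responses tested. That points to a step upstream of the shared NF-κB machinery and does not establish a general anti-inflammatory effect. To locate the step, we could pretreat with vesicles, wash and then stimulate, alongside a lipopolysaccharide dose series.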